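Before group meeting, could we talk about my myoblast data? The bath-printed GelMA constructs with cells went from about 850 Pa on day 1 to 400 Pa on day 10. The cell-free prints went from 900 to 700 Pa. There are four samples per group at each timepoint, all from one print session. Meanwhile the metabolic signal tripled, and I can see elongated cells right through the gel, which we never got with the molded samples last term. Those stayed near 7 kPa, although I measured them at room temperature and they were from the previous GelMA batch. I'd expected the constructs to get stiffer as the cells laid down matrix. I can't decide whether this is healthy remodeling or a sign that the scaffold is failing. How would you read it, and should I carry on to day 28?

I'd read this as mostly healthy remodeling in a gel that started very soft, and I'd carry on, with a checkpoint at day 14. The cellular prints lost about 53% of their stiffness against 22% without cells, which fits cells digesting GelMA on top of some background swelling or polymer loss. That digestion also gives them room to elongate. Early matrix deposition rarely makes up for it, so I wouldn't expect stiffening yet.

The soft start is unsurprising if your bath is gelatin microparticles. Such prints can be ten or more times softer than the same ink cast, even at full infill, probably because trapped particles melt out and leave pores. That could also explain why your cells spread only in the prints. Your 7 kPa figure can't establish the size of the gap, though, because GelMA can be much stiffer at room temperature and the batch differed too.

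The tripled metabolic signal is encouraging, though it doesn't demonstrate differentiation. With one print session, present the trend as preliminary.

The real risk is losing the constructs before day 28, so I'd do the following:

- Photograph and measure them at each feed. Holding shape or compacting smoothly is reassuring, whereas swelling, fraying or cells collecting on the well bottom suggests failure.
- Measure stiffness at 37 °C on day 14, along with wet and dry weights for both groups. More water at similar dry mass indicates swelling, while falling dry mass indicates material loss.
- Fix a few now and on day 14 for myosin heavy chain, actin and nuclei. Multinucleated myotubes would be your best evidence that the culture is worth continuing.
- If they're still in growth medium and you want muscle, switch to 2% horse serum, since the cells have already spread.

If they start tearing or become too soft to lift, harvest then. Otherwise, keep going and reserve samples for days 21 and 28.

For the next print, aim for roughly 2 to 3 kPa with a longer cure or more GelMA, checking that the cells still spread. Tune this on the prints themselves, over about three sessions, since curing won't close pores and prints vary more than castings. Include molded controls from the same ink, measured at 37 °C. Expect those to be much stiffer, although bath dilution, poor filament fusion or reduced light reaching the print can widen the gap.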